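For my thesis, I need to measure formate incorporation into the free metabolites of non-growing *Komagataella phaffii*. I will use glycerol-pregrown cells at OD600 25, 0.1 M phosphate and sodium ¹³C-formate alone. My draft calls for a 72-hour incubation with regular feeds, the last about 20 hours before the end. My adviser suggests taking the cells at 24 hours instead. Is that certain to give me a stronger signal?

With your draft, labelling would rise and then fall away in spite of the feeds, and your thesis would understate assimilation. So yes, 24 hours gives more label than 72. Yours are the very conditions in which that is established, and the advantage holds whatever drives the loss. It does not mean that hour 24 is the exact peak, which has yet to be located.

Here is what to do.

1. Wash the cells and divide them into replicate labelled and unlabelled cultures, each with 30 mM sodium formate.
2. Determine the remaining formate at 7, 17 and 22 hours. Each time, add (30 − measured mM) × culture volume in litres, which gives the millimoles needed. This regimen is workable, but other regimens have not been tried against it.
3. Quench and extract at 24 hours.
4. Correct for natural isotopes and compare serine, glycine and aspartate with the controls. Do not let methionine persuade you that longer is harmless, because its label survives when theirs declines.

If a later chapter requires longer labelling, that will take a separate test. Two unproven explanations for the loss are that energy-starved cells dilute their pools with old biomass carbon, and that consuming sodium formate raises the pH enough to slow uptake.

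Hold some cultures at pH 6 by acid titration and let others drift. Feed both groups throughout, and measure pH and labelling of the same three amino acids at 24 and 72 hours, each 2 hours after a feed. Adopt titration if only the titrated group retains its label. If both groups lose it, keep to one day.

You do not need that test for the measurement you are planning now. Take your adviser's suggestion and change the harvest to 24 hours.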